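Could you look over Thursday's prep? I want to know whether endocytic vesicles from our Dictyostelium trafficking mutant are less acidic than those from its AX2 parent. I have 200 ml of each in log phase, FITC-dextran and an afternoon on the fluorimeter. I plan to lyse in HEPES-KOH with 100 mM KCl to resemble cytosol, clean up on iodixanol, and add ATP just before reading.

Change the lysis buffer first, so that sucrose provides the osmotic support. With more than about 25 mM monovalent ions, Dictyostelium vesicles can clump and lose their acid. Cations probably enter in exchange for protons while the cold pump sits idle. Your final ATP addition may not undo that, leaving both strains near neutrality and hiding any difference.

For one litre, weigh out 71.9 g sucrose (210 mM), 4.77 g HEPES free acid, 1.05 g K₂SO₄, 0.35 g NaCl and 0.20 g MgCl₂·6H₂O. Bring it to pH 7.3 with Tris, because KOH puts potassium back. Add 0.154 g dithiothreitol on the day.

Drop the iodixanol too, as long purification can cost acidity you cannot recover. Never dilute the sucrose, even briefly.

Not every lab sees the salt effect, so try the parent beforehand in this buffer and in a few saltier versions of equal osmolarity. Read the pH and look for clumps.

On Thursday, handle both strains side by side.

1. Load with 2 mg/ml FITC-dextran for two hours and wash.
2. Give the cells five minutes on ice in five volumes of buffer, then push them through a 5 µm polycarbonate filter twice.
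3. Clear at 4 °C with successive spins of 1,000×g for five minutes, 2,000×g for ten and 4,000×g for ten.
4. Spin the last supernatant at 20,000×g for ten minutes.
5. Take up the pellet in the same buffer plus 1 mM ATP and 10 mg/ml BSA.
6. Read straight away at 518 nm emission, converting the 494/450 nm excitation ratio with pH standards.
7. Add 2 µM nigericin to confirm that there is a gradient to collapse.

The parent should read around pH 6.2 before nigericin. Use fresh material, since freezing adds nearly half a unit.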